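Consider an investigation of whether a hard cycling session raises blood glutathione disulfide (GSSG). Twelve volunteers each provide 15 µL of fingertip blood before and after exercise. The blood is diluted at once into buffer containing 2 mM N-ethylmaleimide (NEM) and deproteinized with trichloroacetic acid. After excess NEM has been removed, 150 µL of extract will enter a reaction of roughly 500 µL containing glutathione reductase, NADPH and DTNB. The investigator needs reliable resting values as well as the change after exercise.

Remove the NEM with 1-octanol. Shake 150 µL of supernatant with 750 µL for two minutes, centrifuge at 10,000 × g for 30 seconds, and discard the upper phase. Perform three extractions altogether. The fraction of NEM left after n rounds is 0.2ⁿ, so 2 mM becomes about 16 µM. Evaporation is unnecessary.

The choice matters because the extraction solvent can itself slow the reductase, probably by dissolving in the aqueous phase. With this much extract in the reaction, the customary dichloromethane roughly halves the rate, and chloroform and ethyl acetate depress it further. Octanol, being almost insoluble in water, preserves about 95%. Matched standards can cancel the resulting bias, but they cannot recover the sensitivity needed for resting samples.

Neutralize the aqueous phase with 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Add DTNB and NADPH to 0.15 mM each and reductase to 0.2 U/mL, then record absorbance at 412 nm for two minutes. Subtract the blank slope, divide by the calibration slope of identically processed standards, and correct for dilution.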